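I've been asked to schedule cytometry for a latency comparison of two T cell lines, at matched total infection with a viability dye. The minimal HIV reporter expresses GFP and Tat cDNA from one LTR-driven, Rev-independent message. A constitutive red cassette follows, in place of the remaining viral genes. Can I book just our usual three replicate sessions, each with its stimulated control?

Dead cells could pass for silent ones, but the dye excludes them.

Swapping out viral sequence gives me more pause, since discarding one function can cripple another housed in the same stretch. In fuller reporters, a cassette replacing part of env separates the tat/rev coding exons and can deplete both proteins, faking latency. Labs differ on this, so there I'd check tat/rev RNA against the parent and favour placement after the second exons, even without Nef.

That problem requires an intron for the cassette to occupy. Our Tat is one continuous coding sequence, and GFP needs no Rev, so I have no intronic defect to schedule tests for. Latency does decline with increasing inoculum, but total infection is already matched. I'll book the three sessions.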